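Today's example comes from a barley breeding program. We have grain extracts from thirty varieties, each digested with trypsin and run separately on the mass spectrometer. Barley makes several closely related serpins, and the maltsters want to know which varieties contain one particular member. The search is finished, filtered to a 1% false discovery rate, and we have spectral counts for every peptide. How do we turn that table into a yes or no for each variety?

Most of you would accept any variety with two unique peptides. But varieties lacking the gene can yield several, possibly through carryover or misassignment from relatives. Insist on zero peptides, and you may never call anything absent.

So keep the peptides that match only this serpin, and map them onto the mature protein. The residues they cover in any variety form your denominator. Calculate the percentage that each variety covers. Then choose non-overlapping peptides along that region, average their counts, and plot coverage against that average, ideally including a known negative.

Put your cutoffs in the gap between the groups. Nearly complete coverage with strong signal throughout means present. Patchy coverage with trace signal means probably absent. Leave anything else unresolved, and if there is no gap, report abundance. Check that a serpin common to all varieties holds steady, and confirm some calls by sequencing, because the error rates are unknown.

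Had we pooled varieties using tandem mass tags, even negatives could look fully covered. We would then compare intensities against known negatives in that batch and confirm independently.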